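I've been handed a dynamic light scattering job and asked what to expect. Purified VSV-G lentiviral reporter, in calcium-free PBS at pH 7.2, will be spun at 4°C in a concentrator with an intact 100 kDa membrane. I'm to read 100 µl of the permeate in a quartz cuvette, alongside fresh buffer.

Sizing anything sticky makes me wary, because units that move together register as one oversized object. This vector does that in exactly this buffer. With little serum per virion, its main peak sits near 400-500 nm, and raising the serum-to-virus ratio breaks the clusters up.

Clusters need virions to build them, though, and my sample is the liquid that went through the membrane. Those pores are roughly ten times narrower than a virion, so singles and clusters both stay above it. I expect a count rate close to the buffer's, a weak correlation curve, and no virus peak of either size. I'll read it as planned, without a serum titration.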